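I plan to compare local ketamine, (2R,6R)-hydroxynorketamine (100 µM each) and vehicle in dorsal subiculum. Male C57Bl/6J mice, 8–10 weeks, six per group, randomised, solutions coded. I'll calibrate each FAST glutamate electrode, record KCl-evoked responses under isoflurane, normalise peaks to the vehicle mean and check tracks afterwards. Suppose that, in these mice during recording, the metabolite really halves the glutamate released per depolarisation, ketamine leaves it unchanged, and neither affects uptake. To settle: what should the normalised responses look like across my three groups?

Let's follow a glutamate terminal in the subiculum. It first experiences isoflurane, then the arrival of an electrode nearby, and then drug or vehicle. When KCl arrives, it depolarises, calcium enters and vesicles fuse. Transporters capture much of the released glutamate, but some reaches the electrode, where glutamate oxidase generates the peroxide we detect. Over the following seconds, glutamate and potassium clear, and with ordinary spacing between pulses the terminal replenishes its vesicles.

Is that terminal still in the state we care about? Isoflurane dampens transmitter release, and it could alter how a drug acts compared with an awake mouse. However, our supposed halving holds in these mice during recording, so any such interaction is already included, as is any drug lost by diffusion during the wait. Suppression shared by all groups divides out when we normalise. To erase the difference, anaesthesia would have to suppress release about twice as strongly in the other two groups, and a common regimen gives us no reason to expect that.

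Now we follow the glutamate and ask whether half the release gives half the peak. Saturated transporters could make the peak fall by somewhat more than half, while a saturated electrode would make it fall by less. Evoked peaks are usually a few to a few tens of micromolar, roughly speaking, which is within the normal linear range of these electrodes. With uptake unchanged and comparable KCl delivery, we expect only modest departures from proportionality.

We should therefore see vehicle averaging 1.0 by construction, ketamine near 1.0 and hydroxynorketamine near 0.5, with individual mice scattered around those values. The metabolite's peaks should be about half as tall, with a broadly similar decay rate constant.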